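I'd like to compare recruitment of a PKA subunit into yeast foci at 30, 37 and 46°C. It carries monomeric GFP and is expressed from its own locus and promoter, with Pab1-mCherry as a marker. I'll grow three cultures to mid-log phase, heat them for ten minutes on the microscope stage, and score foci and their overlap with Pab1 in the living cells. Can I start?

Most people would worry about aggregation from overexpression, but you are using the gene's own locus and promoter.

A subtler issue is that you are comparing assemblies that may differ in strength. Whenever these must survive extraction before being counted, the weaker ones are undercounted. In yeast, native fractionation can lose a protein from 37°C foci, probably through loose binding, while Pab1 still pellets, so recruitment seems to need severe heat.

That loss requires breaking the cells open, and yours remain intact throughout the measurement. A fragile focus faces no lysis or spin before you see it, so there is no reason to add a crosslinking step. Start as planned, keep exposure and scoring thresholds constant, and report foci per cell and overlap with Pab1 at each temperature.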